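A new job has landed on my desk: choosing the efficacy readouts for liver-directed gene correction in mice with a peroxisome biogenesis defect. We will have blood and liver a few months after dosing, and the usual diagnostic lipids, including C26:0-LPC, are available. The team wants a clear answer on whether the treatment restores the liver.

One lipid containing C26:0 can stay high while the total pool empties. In Pex1-G844D mice base-edited with AAV9 as newborns, plasma and liver C26:0-LPC hold at untreated levels for about four months, as far as the effect is established. Yet total liver C26:0, histology and gene expression become almost normal. If I lean on the diagnostic marker, I could miss a real rescue.

I will therefore build the answer from corrected allele fraction, fat staining, phytanic acid and total C26:0 in liver. The plasma total moves too little to stand in for it. I need wild types and vehicle-dosed mutants, matched in age and diet.

Our model or therapy may behave differently, so I will measure C26:0-LPC in the same animals. That will expose any disagreement, though it will not explain one.

If it drops with the rest, I keep it as a response marker. If nothing recovers, I troubleshoot delivery, editing and timing. If it alone stays up, I report it, trust the other liver readouts and hold the dose.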